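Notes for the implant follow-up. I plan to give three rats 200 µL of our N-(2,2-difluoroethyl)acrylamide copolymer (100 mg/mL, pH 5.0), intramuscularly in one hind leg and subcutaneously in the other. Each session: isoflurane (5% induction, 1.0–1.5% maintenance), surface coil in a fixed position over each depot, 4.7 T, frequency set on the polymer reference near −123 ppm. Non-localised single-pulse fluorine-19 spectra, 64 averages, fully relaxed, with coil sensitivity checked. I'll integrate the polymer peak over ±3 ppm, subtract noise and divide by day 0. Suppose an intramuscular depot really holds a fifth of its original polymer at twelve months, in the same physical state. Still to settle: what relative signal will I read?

Let's start with what fluorine spin counting was built on: mobile molecules with narrow, isolated lines and no tissue background. Does our depot qualify? This kind of polymer collapses at body temperature, and immobilised chains can broaden out of the integration window. That would matter if the visible fraction changed over time, but we are assuming the same physical state, so it cancels in the ratio. Full relaxation removes T1 weighting, and the fixed, checked coil keeps sensitivity comparable.

Next we ask whether the line is isolated, because isoflurane also contains fluorine and accumulates in fat, and our unlocalised acquisition will see it. Its resonances lie near −80 and −87 ppm, while our window runs from −120 to −126 ppm. At 4.7 T, the nearer peak is roughly 6 kHz from the window's edge. It would need to be kilohertz wide to contribute much, whereas we expect a few hundred hertz at most. With a spectral width that includes those peaks, so they cannot fold in, we simply see them separately.

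We should therefore read about 0.20 of the day 0 signal, reflecting the fifth of the polymer that remains.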